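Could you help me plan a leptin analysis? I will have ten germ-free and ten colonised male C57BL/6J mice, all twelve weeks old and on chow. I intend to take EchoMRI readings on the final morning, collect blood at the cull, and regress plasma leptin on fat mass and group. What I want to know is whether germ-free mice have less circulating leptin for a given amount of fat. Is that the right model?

Keep the model, but change its fat measure. Germ-free fat readings drop unpredictably, by up to half, after death and removal of the enlarged caecum, probably because caecal contents register as fat. Adjusting for those readings could create or hide a leptin difference.

After collecting blood, have one person remove the caecum. Someone else, unaware of group and caecal size, should dissect and weigh the interscapular brown, inguinal and visceral fat to fixed boundaries. Regress leptin on group and summed depot mass, and report the group effect as adjusted for an index of adiposity.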